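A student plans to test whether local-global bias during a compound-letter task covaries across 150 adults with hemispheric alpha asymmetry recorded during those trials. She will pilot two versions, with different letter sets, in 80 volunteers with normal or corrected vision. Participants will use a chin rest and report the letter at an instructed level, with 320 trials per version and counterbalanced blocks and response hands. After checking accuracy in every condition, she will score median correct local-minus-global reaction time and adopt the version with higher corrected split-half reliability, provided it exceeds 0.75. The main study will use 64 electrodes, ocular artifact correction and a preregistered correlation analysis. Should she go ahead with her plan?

Compound-letter tasks were built to show an average effect across a group, which works best when everyone behaves alike. Here we need people to differ consistently. Subtracting global from local reaction time removes much of the stable variation between people while keeping the noise from both measurements, so a strong group effect could still give us a poor individual score. Her pilot tests exactly this, though, using the difference score itself and a threshold set in advance. With roughly 160 trials per level before errors, passing is plausible.

Could the score be reliable for the wrong reason? Someone who struggles to see the small letters would look consistently biased toward the global level. Normal or corrected vision, a fixed viewing distance and accuracy checks in every condition make that unlikely to dominate. Picking the better of two versions also flatters its reliability, but with only two candidates and 80 volunteers, we would expect little inflation.

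We might next worry that split-half reliability says little about stability across weeks. That would matter for a claim about a lasting trait, but she is relating behaviour to alpha recorded during the same trials, so consistency within a session is what we need.

On the recording side, eye movements and hand preparation can both produce lateralized signals. Ocular correction addresses the first, while counterbalancing keeps response hand from being systematically tied to the attended level. Noise in alpha asymmetry could still weaken the association. As a rough estimate, 150 people gives good sensitivity to observed correlations of about 0.23, which suits her question while leaving smaller effects unresolved.

I am fairly confident that none of these risks warrants a change. The likeliest failure is an unreliable difference score, and her pilot would catch that before the main study. She should go ahead as planned.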